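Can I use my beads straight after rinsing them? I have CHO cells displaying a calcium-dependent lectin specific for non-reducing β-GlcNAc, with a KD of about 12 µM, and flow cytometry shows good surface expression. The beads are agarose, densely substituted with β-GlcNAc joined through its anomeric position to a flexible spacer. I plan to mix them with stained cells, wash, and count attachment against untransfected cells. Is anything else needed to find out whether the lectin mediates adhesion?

Your GlcNAc is tethered through its anomeric position, so it is already presented as a non-reducing terminal sugar. With dense substitution and a flexible spacer, a cell should reach many at once. Rinse the beads and go ahead.

Lectins like yours can run into trouble on commercial chitin beads. There, each long chain has just one suitable end, which may be buried, and cells apparently cannot form enough simultaneous bonds to stay attached. The remedy in that case is partial chitinase digestion, with untreated beads alongside. Your beads have no chitin to cut and already supply the ligand.

Suspend the stained cells in calcium-containing binding medium, mix them with the beads, and wash both cell lines gently and identically. Count about ten comparable fields for each and compare attached/(attached + free), bearing in mind that washed-away cells are excluded. Do not score cell clumps as bead attachment. A tube containing free GlcNAc is a useful specificity check, because the sugar should reduce lectin-mediated binding.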